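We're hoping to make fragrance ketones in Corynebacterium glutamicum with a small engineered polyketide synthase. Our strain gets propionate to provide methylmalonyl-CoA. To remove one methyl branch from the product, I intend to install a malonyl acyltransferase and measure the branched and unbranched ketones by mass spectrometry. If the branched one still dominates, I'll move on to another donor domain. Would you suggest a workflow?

Test the precursor supply before you change donors. A swapped synthase in propionate-fed E. coli can make mostly methyl-branched product when malonyl-CoA is limiting, even though its new domain is usable. Whether that carries over to your organism and synthase is unknown, but the effect can be large enough to reverse your verdict.

The first thing to try is expressing Rhizobium trifolii matC and matB from a promoter suited to your host. MatC imports malonate, and MatB converts it to malonyl-CoA. Leave native malonyl-CoA synthesis alone. Grow three cultures on your normal propionate feed and three with neutral disodium malonate as well, starting at 20 mM. Calculate both ketone titres and the unbranched-to-branched molar ratio.

A higher unbranched titre together with a higher ratio means you should adopt the supplement. A ratio that improves only through loss of branched ketone calls for a look at growth and methylmalonyl-CoA. With no response, assay malonyl-CoA by LC-MS, and adjust expression or malonate dose if the pool has not grown. Turn to the enzyme once the pool is up and the unbranched ketone is still scarce.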